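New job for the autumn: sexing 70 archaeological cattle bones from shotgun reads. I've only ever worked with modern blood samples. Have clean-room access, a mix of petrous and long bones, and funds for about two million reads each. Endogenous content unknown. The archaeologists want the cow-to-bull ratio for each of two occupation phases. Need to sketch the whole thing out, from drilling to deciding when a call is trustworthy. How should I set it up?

Sex them by X-to-autosome read depth, for which two million reads is usually enough down to about 0.5% endogenous DNA. Favour petrous bones, avoid sampling one animal twice, and pilot ten across both phases.

Photograph and measure first, remove the surface, then drill 30 to 50 mg at low speed from the otic capsule or dense shaft cortex. Predigest for 15 to 30 minutes, digest overnight in EDTA and proteinase K, and use silica purification designed for short fragments. Make double-stranded, dual-indexed libraries without shearing, keeping single-stranded preparations for poor samples. Carry blanks throughout and avoid BSA, which can contain cattle DNA.

Trim and merge reads, map those of at least 30 bases to ARS-UCD1.2 using bwa aln with seeding disabled and -n 0.01, then deduplicate and filter at mapping quality 25. Confirm terminal damage with mapDamage.

Expect length-normalised ratios near 1.0 for females and 0.5 for males. I'd require about 5,000 filtered reads, clean blanks and a 95% interval wholly above 0.8 or below 0.65. Sequence borderline libraries deeper if duplication is low, and otherwise re-extract or leave them unassigned.

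Warn the archaeologists that DNA cannot separate bulls from castrates, and that 35 animals per phase gives a margin of about 16 percentage points on each proportion, so only large shifts will show.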